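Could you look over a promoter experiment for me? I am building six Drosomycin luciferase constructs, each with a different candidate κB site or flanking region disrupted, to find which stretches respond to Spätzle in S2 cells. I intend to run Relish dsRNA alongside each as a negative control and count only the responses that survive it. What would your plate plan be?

Swap that control for a validated Imd dsRNA. Relish knockdown cuts Spätzle-driven Drosomycin reporter output in at least one S2 stock, whereas Imd knockdown leaves it alone, so your filter could discard real Toll elements.

Run each construct with and without Spätzle under GFP, Imd and MyD88 dsRNAs. Experience with Relish is mixed across labs, so also test a functioning Relish dsRNA on your intact promoter. For the map, count the responses that MyD88 silencing blocks and Imd silencing spares, and follow up the mutations that weaken them.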